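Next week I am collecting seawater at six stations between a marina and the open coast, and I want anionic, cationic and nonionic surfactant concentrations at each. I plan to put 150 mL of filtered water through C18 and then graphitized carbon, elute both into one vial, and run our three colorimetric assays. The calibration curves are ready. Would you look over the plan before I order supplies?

Order twice as many vials, because each eluate needs its own. Your cartridges partly separate anionics, which favor C18, from cationics, which favor carbon. In a shared vial, anionics can erase most or all of the cationic signal, and cationics can exaggerate the nonionic signal.

Elute each cartridge with 8 mL of acetonitrile, dry under nitrogen, and redissolve in a measured 4 mL of ultrapure water. Perform all three assays on each extract, since the split is imperfect. That makes six assays per station, plus blanks for each cartridge.

Subtract the appropriate blank, divide by the calibration slope, and multiply by any extra dilution. For each class, your seawater concentration is then (C_C18 × 4 mL + C_carbon × 4 mL)/150 mL.

Test for leftover masking by spiking replicate extracts with cationic standard, and question nonionic values where cationics are similarly abundant. Recoveries are not well established, so also process a mixed standard in salt water. Report what you recover, and describe the cationic values as probably low.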